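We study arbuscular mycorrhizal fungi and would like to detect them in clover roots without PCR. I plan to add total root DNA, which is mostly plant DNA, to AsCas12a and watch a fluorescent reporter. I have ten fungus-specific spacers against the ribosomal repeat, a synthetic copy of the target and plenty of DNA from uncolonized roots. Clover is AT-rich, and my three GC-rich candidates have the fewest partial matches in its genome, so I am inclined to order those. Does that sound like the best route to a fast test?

I would rerank all ten before ordering. Plant DNA will hold up the enzyme at decoys, where a PAM sits beside a match to the guide's seed. Your search estimates how many there are, but not how much time each costs. Guides with equally common decoys can differ severalfold in their slowdown, and GC-rich seeds may be held longer, so your three could be among the slower ones.

Begin with the seed. For each guide RNA, write down the first eight spacer bases on the PAM side and work out the fractions that are purine, GC and uracil. Do not substitute the GC content of the full spacer.

Next, give priority to seeds with about five or more purines, and among those prefer little GC. These usually keep most of their speed. Make sure the low GC comes chiefly from adenine, because pyrimidine-rich seeds, and uracil-rich ones in particular, tend to fare worst. Use your match counts as a further check, mainly to avoid seeds found beside PAMs in abundant clover repeats.

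Then order the leading few and test them on your synthetic target, both alone and mixed with uncolonized root DNA at the concentration your samples will have. Use three replicates per condition and subtract the corresponding no-target controls. Read off the time to half of the plateau fluorescence, and calculate:

r = (half-time with root DNA) / (half-time without root DNA)

An r near 1 means the guide tolerates the background well. For a fast test, pick the shortest half-time with root DNA, even if another guide has a better ratio or leads in buffer.

Treat the composition ranking as a shortlist only. It has exceptions and rests on a few guides, tested mainly with nanomolar target in random synthetic DNA. AT-rich genomes and much scarcer targets are untested, so repeat the comparison at the fungal DNA levels you expect in real roots.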